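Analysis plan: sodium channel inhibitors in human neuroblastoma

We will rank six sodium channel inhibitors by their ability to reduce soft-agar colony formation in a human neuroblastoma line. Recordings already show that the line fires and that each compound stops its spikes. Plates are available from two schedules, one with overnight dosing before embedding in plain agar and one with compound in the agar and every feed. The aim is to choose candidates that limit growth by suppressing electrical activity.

Only continuously dosed plates will determine the ranking. For each compound, we will divide colony counts by matched vehicle counts and summarise that ratio across independent runs.

Overnight dosing will be reported separately as possible stimulation. Cells that adapt to silence can become hyperactive once the inhibitor is gone, so pooling the schedules could hide a useful compound or make it appear to promote growth. Extra colonies on that schedule will not disqualify a candidate. Because rebound is unconfirmed for these compounds in neuroblastoma, we will follow phospho-CREB before, during and after exposure.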